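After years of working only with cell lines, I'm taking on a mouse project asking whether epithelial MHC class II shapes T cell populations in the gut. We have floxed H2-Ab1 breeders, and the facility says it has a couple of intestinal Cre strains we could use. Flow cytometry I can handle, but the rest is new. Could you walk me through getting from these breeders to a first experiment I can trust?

I'd use Villin-Cre 1000 (JAX 021504), so ask for the facility's stock numbers. Tg(Vil1-cre)20Syr can leave undeleted patches that may mask a T cell effect. This varies between labs and alleles, so check either line. Choose Villin-CreERT2 with tamoxifen if you need adult-onset deletion.

1. Confirm animal approval, training and a C57BL/6 background, since other haplotypes can express I-E.
2. Cross Cre to floxed mice, then Cre-positive fl/+ to fl/fl, then Cre-positive fl/fl to fl/fl. Allow about nine months.
3. Genotype for Cre, floxed and deleted alleles, because germline deletion occurs.
4. Before expanding, verify near-complete MHC II loss on EpCAM-positive, CD45-negative cells from each gut segment, with B cells and dendritic cells unaffected. Controls must stain clearly, as expression depends on microbiota. Change drivers if positive cells persist.
5. Compare six to eight knockouts with as many cohoused, sex-matched, Cre-negative littermates at 8 to 12 weeks, blinded.
6. Count intraepithelial CD4 CD8αα cells and lamina propria Tregs and Th17 cells.

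Practice isolations on spare mice while breeding, avoiding dispase, which cleaves CD4.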